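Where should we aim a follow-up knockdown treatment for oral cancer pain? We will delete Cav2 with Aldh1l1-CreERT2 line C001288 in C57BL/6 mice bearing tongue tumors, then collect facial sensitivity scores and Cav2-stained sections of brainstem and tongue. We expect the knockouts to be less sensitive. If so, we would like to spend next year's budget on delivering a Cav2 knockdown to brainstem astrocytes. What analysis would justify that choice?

The natural first move is to confirm Cav2 loss in brainstem astrocytes, relate it to the pain scores and order the vector. That could send your treatment to the wrong tissue, because this driver can also lower Cav2 in tongue nerves. Mice with stronger induction could have more loss at both sites, so even a good correlation would not locate the effect.

The nerve decrease probably reflects recombination in Schwann cells. It could also follow indirectly from smaller tumors or sparser nerves after deletion in other glia. That distinction matters when choosing a delivery site, so work through the following.

1. Compare Cre-positive mice with Cre-negative floxed littermates given the same tamoxifen. Do not use a knockout's own tongue nerves as its normal reference.

2. Establish which cells contain Cav2, since vascular or axonal signal can remain after glial deletion. Residual staining does not show that the nerve was spared.

3. Outline bundles with an independent marker, measure background-subtracted Cav2 within the glial area, and use one average per mouse. Record tumor size and nerve density alongside it.

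4. Include tumor-free mice of both genotypes, also induced, and stain their tongues for Cav2 with Schwann cell and axonal markers. Loss restricted to Schwann cells means you should count them as targeted. If staining is unchanged or axonal signal also drops, confirm brain induction and run deleted-allele PCR on nerve.

5. Try a more selective second driver or a small local knockdown to see which population reproduces the relief. Keep ganglionic glia and other Aldh1l1-expressing tissues, including liver, among the candidates.

Reduced sensitivity in your planned cohort would implicate Cav2 in Aldh1l1-expressing cells as a group. Fund the localization experiment first, and hold the brainstem treatment budget until it points there.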